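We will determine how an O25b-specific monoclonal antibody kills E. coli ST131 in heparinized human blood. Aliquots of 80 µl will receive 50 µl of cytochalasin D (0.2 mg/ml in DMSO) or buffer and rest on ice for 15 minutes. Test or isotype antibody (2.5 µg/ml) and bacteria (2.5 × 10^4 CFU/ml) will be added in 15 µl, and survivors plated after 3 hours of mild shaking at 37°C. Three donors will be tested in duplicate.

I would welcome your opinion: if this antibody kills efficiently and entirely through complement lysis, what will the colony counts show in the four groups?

Cytochalasin D is meant to block phagocytosis while sparing complement, but its solvent matters here. Adding 50 µl to a final 145 µl gives about 34% DMSO, against the usual 1% or less, and your buffer tubes have none. That much will damage blood cells, is very likely to cripple complement, and will stop E. coli growing and probably kill some over three hours. Heparin can also dampen complement, but at ordinary collection levels this is modest and shared by all tubes.

With buffer, the isotype group should survive or multiply, assuming the strain resists serum, while the test antibody leaves few colonies. With cytochalasin, I expect the test and isotype counts to be similar, both at or below the inoculum and possibly near zero. The antibody-specific killing will therefore largely disappear, falsely suggesting dependence on phagocytes, or become unreadable if the solvent kills most bacteria.

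Use a concentrated stock to give about 10 µg/ml cytochalasin D in no more than 0.5% DMSO, match the vehicle in the controls, and add a complement-blocked arm. Pure complement lysis should then give equally low test-antibody counts with and without cytochalasin, and high counts in both isotype groups.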